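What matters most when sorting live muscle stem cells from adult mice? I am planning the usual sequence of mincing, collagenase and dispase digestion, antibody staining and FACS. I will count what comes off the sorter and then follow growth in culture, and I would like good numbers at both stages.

Put 10 µM SB202190 and 2.5 µM SP600125 in your digestion, lysis, staining and sort solutions, with tenfold less in the harvest and wash buffers. They inhibit p38 and JNK, which dissociation itself triggers in these cells. Your drug-free sequence will recover fewer cells, and those will die more often and multiply less. Preventing premature activation is probably why the treatment works, but effects on other proteins could contribute, so alternative inhibitors may not match it. Stick with the named compounds and add them together.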